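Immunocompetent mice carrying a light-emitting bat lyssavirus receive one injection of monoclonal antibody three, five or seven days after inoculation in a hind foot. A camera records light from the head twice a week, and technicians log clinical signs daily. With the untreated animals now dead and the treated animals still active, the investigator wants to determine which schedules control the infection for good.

Head images register only brain virus above a detection threshold, so infection can continue unseen in the foot. Meanwhile, the antibody fraction falls as 0.5^(days since dosing/half-life). Unless host immunity takes over, virus can rebound two to three weeks after injection, with deaths sometimes beyond two months after infection.

Delay and lasting control thus look identical when controls die. It follows that you must track survival and whole-body signal for months. Do so for every schedule, because earlier usually protects better but scant evidence suggests reversals. Labs' findings are inconsistent, so confirm these patterns locally.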